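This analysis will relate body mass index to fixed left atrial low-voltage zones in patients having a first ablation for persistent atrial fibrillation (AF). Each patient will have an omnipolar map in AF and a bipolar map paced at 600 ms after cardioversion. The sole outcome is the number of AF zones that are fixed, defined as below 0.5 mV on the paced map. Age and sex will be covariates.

A hasty report might call this count "all real zones", which would be wrong because most zones that vanish with slow pacing return at faster rates. That matters when vanished zones are judged to be artefact. Our outcome concerns only fixed zones, for which the 600 ms map is sufficient.

We will register the two maps, exclude the pulmonary veins and mitral annulus, and count AF zones meeting a prespecified overlap with paced voltage below 0.5 mV. We will regress that count on body mass index, age and sex, and report the association for fixed zones.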